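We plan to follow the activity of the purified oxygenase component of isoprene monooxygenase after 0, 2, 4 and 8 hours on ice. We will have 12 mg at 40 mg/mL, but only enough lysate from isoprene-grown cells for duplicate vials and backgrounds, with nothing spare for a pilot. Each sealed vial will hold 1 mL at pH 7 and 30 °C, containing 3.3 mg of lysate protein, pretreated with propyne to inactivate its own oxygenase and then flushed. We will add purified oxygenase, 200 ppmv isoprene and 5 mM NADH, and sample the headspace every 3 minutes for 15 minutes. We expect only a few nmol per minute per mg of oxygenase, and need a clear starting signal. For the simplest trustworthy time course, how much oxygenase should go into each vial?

With such a slow enzyme, we might be tempted to use it all. Four times in duplicate make eight vials, allowing 12 ÷ 8 = 1.5 mg each. But we need the rate to fall when the oxygenase loses activity, so the largest dose may not be the best.

NADH should not limit us, since we have micromoles against nanomoles of isoprene. Flushing deals with free propyne, and our backgrounds cover leaks and residual lysate activity.

The harder issue is that the lysate supplies a fixed amount of reductase, ferredoxin and coupling protein. If we guess that its own oxygenase is 5–10% of the protein, those partners normally serve about 0.05 × 3.3 = 0.17 to 0.10 × 3.3 = 0.33 mg, and that inactivated oxygenase is still present. Adding 1.5 mg could saturate the partners and hide decay, or even lower the rate by spreading them across incomplete complexes. Without a pilot, we should stay near the native proportion.

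Would that give enough signal? Taking 3 nmol per minute per mg, 0.3 mg could consume 0.3 × 3 × 15 = 13.5 nmol. Gas at 30 °C holds about 40,000 nmol per mL, so each mL of headspace contains 40,000 × 0.0002 = 8 nmol of isoprene. Depletion should therefore be obvious with a few mL of headspace, while a much larger dose could exhaust the substrate before we had a slope.

Let's use 0.3 mg per vial at every time point, which is 0.3 ÷ 40 = 0.0075 mL, or 7.5 µL of stock. We should keep the headspace to a few mL and fit only the early, approximately linear decline. We can reasonably expect a clear starting rate that responds to activity loss, though our confidence in strict proportionality is only moderate because the lysate's capacity is unmeasured.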